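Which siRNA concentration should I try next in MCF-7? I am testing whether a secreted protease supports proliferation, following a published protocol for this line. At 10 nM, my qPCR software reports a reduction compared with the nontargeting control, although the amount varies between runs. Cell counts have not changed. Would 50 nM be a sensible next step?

First find out whether there is anything to silence. Your software scales even a barely detectable control to one, and a higher dose encourages off-target effects.

Pull untreated MCF-7 samples from several unrelated RNA-seq studies. Calculate 1,000,000 × protease value / protein-coding total, and check that the modest housekeeping gene TBP is well detected. Repeated values below roughly one part per million mean the protease is probably unexpressed. Trust that agreement over a single protocol.

Then inspect raw Cts from your cells, using intron-spanning primers with positive, no-template and no-reverse-transcriptase controls. Work out 2^−(Ct protease − Ct TBP). Reaching the mid-thirties, or trailing TBP by about five cycles or more, is worrying. Look for protein, including in the medium, with an antibody validated on positive and negative samples.

Resume only if expression is convincing, which remains possible because stocks differ. Otherwise, use the same screen to pick an expressing line. There, confirm any growth effect with protein loss, a second siRNA and an siRNA-resistant rescue.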